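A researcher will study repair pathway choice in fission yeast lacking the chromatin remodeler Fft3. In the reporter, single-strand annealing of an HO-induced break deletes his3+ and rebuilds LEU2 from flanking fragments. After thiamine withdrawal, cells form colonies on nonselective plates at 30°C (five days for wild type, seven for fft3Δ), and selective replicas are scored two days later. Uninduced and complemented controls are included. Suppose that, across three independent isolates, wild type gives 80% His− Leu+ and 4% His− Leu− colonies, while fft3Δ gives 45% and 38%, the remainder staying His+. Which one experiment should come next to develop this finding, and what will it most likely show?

Adding the classes gives 84% His− colonies in wild type and 83% in fft3Δ. Poorer HO cutting is therefore an unlikely explanation, since it should enlarge the His+ class. A stray mutation is also unlikely given three isolates and complementation. The entire difference lies in whether colonies that have lost His function go on to grow without leucine.

The tempting interpretation is that Fft3 supports resection, so its absence diverts breaks from annealing into end joining or rearrangement. That is possible, but those events would have to inactivate his3+, preserve viability and account for almost half the His− survivors. Failed annealing often kills the cell, which would tend to enrich His+ survivors, and no such enrichment appears.

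A correctly rebuilt LEU2 would also be scored negative if it supported too little growth by the scoring day. The mutant already needs seven days instead of five without selection, yet its replicas receive the same two days. Budding yeast LEU2 can complement imperfectly in single copy, and losing a remodeler that maintains chromatin boundaries could reduce its expression further. Uninduced controls cannot reveal this because they have no intact LEU2, while complementation would rescue growth, expression and repair alike. Leu− has therefore not yet been shown to mean that annealing failed.

The next experiment should be to determine the reporter's physical structure in about two dozen fft3Δ His− Leu− colonies, taken from the nonselective plates across all three isolates. Amplify across the locus with primers outside the repeats and sequence the products, using Leu+ colonies and the uncut parent as references. Annealing predicts an intact LEU2 of defined size, whereas another pathway predicts different junctions or a missing locus.

Most of these colonies will probably contain correctly rebuilt LEU2, making the apparent pathway switch largely a matter of growth or expression. That forecast is more likely than not, though the modest growth delay leaves real room for altered repair.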